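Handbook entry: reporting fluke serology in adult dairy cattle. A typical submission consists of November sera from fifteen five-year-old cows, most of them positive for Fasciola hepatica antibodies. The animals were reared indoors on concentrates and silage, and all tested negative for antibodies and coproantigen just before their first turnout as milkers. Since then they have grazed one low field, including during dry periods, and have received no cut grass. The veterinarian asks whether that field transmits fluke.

Blaming the current field can be wrong when cows bring untreated heifer infections with them, since these may sustain antibodies in many animals for years.

1. Check status at entry, because persistence requires earlier infection. These cows were reared indoors and entered negative, so the usual reading applies.
2. Check other exposures, because dry-cow grazing or fresh forage could explain seroconversion. This history contains none.
3. Report that the field has transmitted fluke since their first turnout. The change from negative to positive supports this without an age profile or further sampling.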